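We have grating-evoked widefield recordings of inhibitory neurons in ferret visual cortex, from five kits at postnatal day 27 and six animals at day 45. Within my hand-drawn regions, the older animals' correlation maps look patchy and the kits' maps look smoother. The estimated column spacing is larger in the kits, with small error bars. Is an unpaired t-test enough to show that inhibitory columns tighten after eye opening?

That test could be significant even if the kits had no columns, because wavelets can fit the edges of a smooth, masked map and return a realistic spacing.

Pass a uniform map through every ferret's own region with identical settings. Should your code subtract the mean, use a nonperiodic falloff with matched noise instead. At each age, run a paired test of measured against uniform-map wavelengths. Tightening requires both ages to differ from their controls and show repeating patches. If the kits fail, report that their evoked column spacing could not be established.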